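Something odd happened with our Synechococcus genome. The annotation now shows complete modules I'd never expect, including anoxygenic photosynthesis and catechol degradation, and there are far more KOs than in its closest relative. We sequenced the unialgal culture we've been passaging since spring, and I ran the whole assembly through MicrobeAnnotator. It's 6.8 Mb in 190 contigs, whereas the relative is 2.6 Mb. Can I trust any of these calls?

Not as Synechococcus calls yet, because your assembly almost certainly contains other bacteria. Unialgal cultures usually carry heterotrophs, and the extra 4.2 Mb is about one more genome, or parts of several. Common companions such as Rhodobacteraceae and Erythrobacter relatives could explain both anoxygenic photosynthesis and catechol degradation. MicrobeAnnotator treats its input as one organism, so even ordinary modules may have been completed with genes from different species.

You can probably recover a good genome from the data you have:

- Map the reads back and plot contig coverage against GC content, coloured by taxonomy. Separate clusters are the quickest confirmation, and I'd expect pufL, pufM and the catechol dioxygenases to sit on noncyanobacterial contigs.
- Bin with MetaBAT2, or by hand in anvi'o, which is manageable with 190 contigs. Don't rely on GC alone or assume that the deepest coverage belongs to Synechococcus.
- Check the bins with CheckM2 and GTDB-Tk. Aim for a Synechococcus bin of roughly 2.3 to 3 Mb, over 95% complete and under 5% contaminated, ideally under 2%.
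- Review the leftovers in the assembly graph with Bandage, since binning often drops rRNA operons, plasmids and genomic islands.
- Rerun MicrobeAnnotator on each bin's proteins separately, including the relative with identical settings. For any remaining surprise, check that the genes have cyanobacterial neighbours and matching coverage.

If the bin is fragmented, reassemble the reads that map to it. If it won't separate cleanly, add long reads. Avoid keeping only what aligns to the relative, as that would discard your strain's unique genes.

You only need an axenic culture if you want to attribute an activity experimentally, and getting one by plating, dilution or cell sorting can be slow because Synechococcus often benefits from its companions. Keep their bins, which may be nearly complete genomes, and describe yours as recovered from a nonaxenic culture.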